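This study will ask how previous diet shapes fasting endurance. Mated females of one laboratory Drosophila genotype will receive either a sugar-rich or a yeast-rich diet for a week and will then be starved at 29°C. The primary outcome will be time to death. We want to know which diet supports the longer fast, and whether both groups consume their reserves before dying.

**Medium.** Both groups will fast on the same medium, by default 2% agar containing only the holidic diet's published ions, trace metals and acetic acid buffer. The conventional phosphate-buffered saline (PBS) medium shortens female survival at 29°C in at least one genotype, whereas mineral agar allows up to roughly ten days. We will confirm the benefit in our stock by splitting one batch across a few vials of each medium at 2% agar, reverting to PBS if none appears.

**Survival.** Vials will hold 15 females at 65% humidity and be replaced every other day. Deaths will be scored twice daily, and the comparison between diets will account for grouping by vial.

**Reserves.** We will assay triglyceride and glycogen before fasting, in survivors on days 2, 3, 5 and 7, and in dying flies, using separate vials.

**Interpretation.** Since the medium can alter time to death, a survival difference alone will be reported as a difference in endurance on that medium. We will describe a group as having exhausted its reserves only if both stores are depleted near death.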